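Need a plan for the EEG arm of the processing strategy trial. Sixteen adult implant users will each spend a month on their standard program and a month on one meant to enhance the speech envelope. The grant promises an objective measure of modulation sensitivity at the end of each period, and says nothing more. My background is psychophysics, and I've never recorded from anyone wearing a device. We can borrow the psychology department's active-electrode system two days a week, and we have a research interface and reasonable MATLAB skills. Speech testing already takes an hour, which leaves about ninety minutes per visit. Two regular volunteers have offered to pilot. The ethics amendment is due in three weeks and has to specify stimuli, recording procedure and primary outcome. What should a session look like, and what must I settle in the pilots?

I'd record the 40 Hz auditory steady-state response, with the shallowest depth giving a significant response as the primary outcome. That is an upper bound on encoding threshold, not a validated perceptual threshold. Keep the acoustic change complex secondary, because in implant users it usually disappears below full depth even when modulation is still encoded.

Stimulate one apical electrode through the research interface at a comfortable level, identical across visits. Alternate one second steady (your control) with two modulated. Four depths, interleaved at 200 trials each, take 40 minutes. Add five minutes each at 34, 37, 40 and 43 Hz at full depth, leaving 30 for setup, loudness checks and breaks. Record Cz against the opposite mastoid and show a silent subtitled film.

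Interpolate across each pulse artifact before filtering, then test the 40 Hz Fourier coefficients with Hotelling's T². Artifact can also pass, so check everyone's latency, the slope of phase lag in degrees against frequency divided by 360. Expect 0.03 to 0.05 seconds. Near zero means artifact, so report that participant as unmeasurable.

Direct stimulation bypasses the program, so it tests whether the listener has changed. If you mean what the program delivers, stream modulated noise through the processor instead, though artifact removal becomes much harder. Decide that first.

Pilot artifact removal early, since an ordinary amplifier may limit you to about 500 pulses per second. Also establish trigger timing, depths that bracket threshold, and repeatability across two days. Loudness balance the modulated segments and compare against behavioral thresholds.

In the amendment, cover both delivery routes, give parameter ranges, counterbalance program order, and prespecify full-depth change complex amplitude (N1 to P2, filtered at 1 to 20 Hz) as the fallback outcome.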